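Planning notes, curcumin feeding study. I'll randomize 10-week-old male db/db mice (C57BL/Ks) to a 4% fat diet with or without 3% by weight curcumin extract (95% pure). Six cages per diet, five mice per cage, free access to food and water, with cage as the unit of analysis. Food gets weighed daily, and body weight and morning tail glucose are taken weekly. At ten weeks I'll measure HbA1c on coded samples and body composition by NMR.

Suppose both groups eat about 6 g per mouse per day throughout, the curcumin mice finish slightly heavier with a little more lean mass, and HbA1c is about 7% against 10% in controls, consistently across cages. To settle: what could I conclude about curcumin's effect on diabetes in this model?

I could conclude that dietary curcumin extract at this dose substantially improves long-term glycaemic control in male db/db mice. An HbA1c of about 7% against 10% is a large difference, although the treated mice would still be above the roughly 4% typical of nondiabetic mice.

The design supports a causal reading. Diets are randomized, samples are coded, and the difference holds across six independent cages per group. Ten weeks is also longer than the roughly 40-day lifespan of a mouse red cell, so the final HbA1c reflects glucose levels during treatment.

Could the mice simply dislike food containing 3% curcumin? Eating less can lower glucose in this overeating strain, but that explanation needs a real shortfall in intake, and the daily weighings show about 6 g per mouse in both groups throughout. Replacing 3% of the diet with extract removes far too few calories to account for three points of HbA1c. If spillage were hiding substantial undereating, I would expect lighter mice, whereas these finish heavier with more lean mass. Food aversion therefore does not explain the result, and I don't need a pair-fed group.

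The extra weight fits with better diabetic control. On the Ks background, db/db mice develop beta-cell failure, lose calories as urinary glucose and eventually waste. Milder diabetes should spare some of that tissue. The weekly glucose readings will show when the groups separate, while telling improved insulin sensitivity from preserved insulin secretion would be a follow-up study.

I would report the HbA1c difference with its confidence interval, using six cages per diet, and state the dose as about 180 mg of extract per mouse per day, or roughly 4 g/kg for a 45 g mouse. At that dose, curcumin lessens the severity of diabetes in this model without reducing food intake.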